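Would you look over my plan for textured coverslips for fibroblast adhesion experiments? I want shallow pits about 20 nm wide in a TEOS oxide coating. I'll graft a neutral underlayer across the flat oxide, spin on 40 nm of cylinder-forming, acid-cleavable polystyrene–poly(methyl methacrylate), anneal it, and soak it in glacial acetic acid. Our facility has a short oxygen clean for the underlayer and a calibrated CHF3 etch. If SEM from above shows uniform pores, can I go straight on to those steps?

Yes, you can. Flat films of this acid-cleavable polymer, about 40 nm thick, open right down to a neutral underlayer, so your usual sequence is appropriate.

The case that needs more etching is the same polymer underfilled into 75 nm holes with spin-on carbon walls, a TEOS oxide floor and a styrene-rich brush. There, a plug tens of nanometers thick remains under each opening and escapes top-view inspection. Your film lies on a flat, neutral surface, with no template around it, and needs no such allowance.

Here is how I would run it.

1. Clean the coated coverslips, graft the neutral underlayer, and rinse away unbound material as you normally do. This surface lets the cylinders stand upright through the film.
2. Spin the copolymer to your planned 40 nm and give it your established anneal.
3. Soak it in glacial acetic acid, rinse, and dry. Use the acid-cleavable material you specified, because acid alone leaves many blind pores in ordinary PS-b-PMMA, even on flat substrates.
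4. Take your planned SEM images and record pore diameter, spacing and coverage, which describe the pattern you are about to transfer.
5. Run the facility's short oxygen clean at its standard duration. It has only the thin underlayer to remove. Extending it would consume polystyrene that you need as a mask and could widen the pores.
6. Run the CHF3 etch for your desired depth divided by the facility's calibrated oxide rate.
7. Strip the remaining polymer, wash thoroughly, and sterilize the coverslips by your usual method. Put unpatterned oxide coverslips through the same final cleaning to serve as the smooth surfaces in your adhesion experiment.

There is no reason to add cross-sections or change the underlayer for this job. When the SEM shows the uniform pattern you want, send the batch through the standard clean and oxide etch.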